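A microbiologist naturally assumes that one colony grew from one cell. But Candida yeast missing the enzyme Cht3 remain joined in rich broth, and a whole cluster founds one colony. Any method that scores a group as an individual finds too few individuals and assigns too much to each.

**Exercise.**

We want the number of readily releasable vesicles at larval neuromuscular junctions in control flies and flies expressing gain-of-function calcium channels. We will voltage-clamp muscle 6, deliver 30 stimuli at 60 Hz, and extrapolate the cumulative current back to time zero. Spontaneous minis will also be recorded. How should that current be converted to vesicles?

**Solution.** The conversion needs an event known to contain one unit, and a mini, like a colony, may originate from several. In these mutants it probably often does. Dividing by it would shrink the estimated pool and could suggest a depletion that isn't there.

The yeast separate on a poorer medium, but quieting the terminal is not enough. Minis stay enlarged after tetrodotoxin or calcium removal eliminates giant events.

Instead, give single suprathreshold stimuli, reducing calcium for each genotype until about four in five fail. Plot about 100 successful responses. The first peak above the failures estimates one vesicle's current. Divide the extrapolated current by that value, measured at the same holding potential.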